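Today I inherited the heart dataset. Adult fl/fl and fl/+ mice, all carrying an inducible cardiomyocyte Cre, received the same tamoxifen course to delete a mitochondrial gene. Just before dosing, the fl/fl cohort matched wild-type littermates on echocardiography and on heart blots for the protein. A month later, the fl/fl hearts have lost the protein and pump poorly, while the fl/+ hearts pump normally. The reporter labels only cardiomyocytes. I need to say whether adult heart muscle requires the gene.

I would distrust this comparison if the floxed allele might be crippled before recombination, since a body-wide deficiency could then mimic a cardiac knockout. But these adult homozygotes had normal heart protein and function until dosing, so the allele was working.

I'll go ahead and calculate each mouse's change in ejection fraction from blinded readings, then compare the genotypes and give a confidence interval. Both groups had Cre and tamoxifen, which covers their side effects. A greater decline in fl/fl mice supports a requirement in adult cardiomyocytes.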